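## A shared matrix deletion can change a reporter result

In static *Vibrio fischeri* cultures, deleting the regulator gene litR roughly doubles activity of the sypA polysaccharide promoter reporter when both compared strains lack the polysaccharide gene sypQ. With the polysaccharide genes intact, measured activity barely rises.

Matrix deletions are used to keep sticky biofilm from disturbing OD600 readings, and sharing one between mutant and control seems to cancel its influence. Here it does not, so the convenient pair misleads you about what intact strains will show. In practical experience, the rise recurs in rebuilt strains.

One untested explanation is that losing both regulator and polysaccharide triggers extra transcription. Alternatively, biofilm distorts the assay. For example, the sticky mutant's most active cells may escape sampling or lysis, hiding real repression.

## Measure the matrix-intact pair too

Repeat the comparison in matrix-intact strains before applying a matrix-deficient result to them. This brings back the stickiness, so the intact reading is not automatically the accurate one.

## Compare the two backgrounds

If you use matrix-deficient reporters to describe intact cells, grow wild type and regulator mutant, each with and without the deletion, together under your phenotype's conditions. Compare the two mutant-to-control ratios across biological replicates.

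If they differ, report both and choose neither yet, because disagreement does not identify its cause. If they agree closely, keep the deletion for that promoter and condition, provided you also sampled surface films and clumps. Strains lacking sypQ can still form a film, so both pairs could be misread.

## Resolve a disagreement with whole cultures

First try harvesting entire cultures of all four strains, including surface film and wall growth. Lyse them mechanically, confirm lysis, and measure activity per total protein.

If the gap persists, the backgrounds really differ, so use the intact value for intact cells. If it closes from either side, the routine assay was probably at fault, so use the whole-culture value.

## When to keep the deletion

The discrepancy is established for LitR and sypA in static, calcium-supplemented cultures of strain ES114. Shaken cultures lacking sypQ show no clear rise. Other promoters, deletions and species need their own comparison.

The deletion remains appropriate when matrix-deficient cells are your subject, or when you are asking whether a biofilm needs the polysaccharide. To describe intact cells, measure both backgrounds, and prefer the intact value once recovery, lysis and normalisation are verified.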